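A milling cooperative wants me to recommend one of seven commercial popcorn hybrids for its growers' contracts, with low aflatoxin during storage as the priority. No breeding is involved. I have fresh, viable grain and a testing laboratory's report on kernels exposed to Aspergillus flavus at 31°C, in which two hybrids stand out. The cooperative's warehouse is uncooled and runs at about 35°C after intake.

Most people would simply recommend the cleanest hybrid in the report. I shouldn't, because warehouse heat can disable a kernel's resistance while leaving the fungus well able to contaminate it. Even a wide lead could vanish. I will order parallel assays of intact, living grain at 31°C and 35°C, with resistant and susceptible checks and otherwise identical conditions, then choose the hybrid whose higher toxin mean is lowest. The evidence covers only a few kinds of maize, so this retest must show whether our popcorn is affected.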